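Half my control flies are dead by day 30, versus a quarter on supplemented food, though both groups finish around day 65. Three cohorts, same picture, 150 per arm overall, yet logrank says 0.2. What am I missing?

Most likely the supplement reduces early deaths without extending maximum lifespan, and logrank is poor at detecting that. It works best when one group's risk of death is lower by a constant proportion throughout. Since your groups finish together, the supplemented flies must die faster later on, and that cancels much of their early advantage in the test. A gap of 50% versus 25% dead, repeated across three cohorts, is substantial.

Plot the Kaplan-Meier curves for each cohort and check the Schoenfeld residuals from a Cox model (cox.zph in R). A diet effect that reverses with age would support this explanation. Also check that the software's death counts match your sheets, with escapees censored, and stratify by cohort, since pooling cohorts with different baseline lifespans can dilute an effect.

I'd summarise the result as the difference in restricted mean survival time to about day 60, using survRM2, which gives days of life gained without assuming proportional hazards. Estimate it within each cohort and then combine the estimates. If you use Prism, the Gehan-Breslow-Wilcoxon test is a convenient alternative that gives early deaths more weight. Flies sharing a vial aren't independent, so bootstrap whole vials or compare vial means as a check. Report the logrank too, and say that you chose the other analysis after seeing the curves.

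Then run one confirmatory cohort, with around ten vials of 15 to 20 flies per arm, specifying restricted mean survival as the primary outcome and day 30 survival as secondary. Keep the sexes separate and flip every two days.

In that run, look at how the early controls die, because a 30-day median is short for most healthy Drosophila stocks at 25°C. If you find flies stuck in the food or bacterial slime, the supplement may be fixing a food problem. Make both diets from one batch with matched water and solvent, and see whether the benefit persists.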